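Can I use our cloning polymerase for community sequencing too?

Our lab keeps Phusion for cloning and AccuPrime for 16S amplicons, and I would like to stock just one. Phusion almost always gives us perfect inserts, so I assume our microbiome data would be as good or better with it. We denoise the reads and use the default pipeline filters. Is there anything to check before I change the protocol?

Yes, check chimera formation. Cloning copies one template, so base fidelity matters most. In a community, incomplete copies can prime on other species' genes and create hybrids. Phusion may make several times more of these than AccuPrime despite miscopying fewer bases. Your denoiser erases most of the accuracy advantage, while your filters will catch only some of the extra hybrids.

Run both enzymes on a mock community and some ordinary extracts, at your usual cycle count and lower ones. From the mock references, construct all possible two-parent chimeras. Flag any read at least three bases closer to one of those than to any reference, and express flagged reads as a percentage of the total. Measure base errors in the remainder before and after denoising, and check how many flagged reads your pipeline recognises.

Switch only if chimeras, denoised errors and yield all hold up, then reset your quality baseline. Evidence for the size of the gap is thin and conditions matter, so let your own result decide. Keeping both enzymes may well be worthwhile.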